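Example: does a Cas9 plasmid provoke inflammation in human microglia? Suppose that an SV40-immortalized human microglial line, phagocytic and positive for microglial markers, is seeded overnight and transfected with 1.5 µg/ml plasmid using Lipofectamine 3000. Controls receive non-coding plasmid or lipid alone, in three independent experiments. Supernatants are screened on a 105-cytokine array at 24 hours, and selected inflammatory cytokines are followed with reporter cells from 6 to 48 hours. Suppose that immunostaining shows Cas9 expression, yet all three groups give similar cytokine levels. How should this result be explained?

The most likely explanation is that this line responds poorly to foreign DNA, so the result cannot show that the plasmid is harmless to human microglia.

The telling comparison is between non-coding plasmid and lipid alone. Plasmid delivered by lipofection is normally a strong stimulus for myeloid cells. Double-stranded DNA in the cytosol activates cGAS and STING, largely regardless of sequence, inducing type I interferon and chemokines such as CXCL10 and CCL5. Cas9 staining shows that DNA got in, and sampling from 6 to 48 hours covers the expected response. Competent microglia should therefore have reacted to both plasmids, yet these cells reacted to neither.

Could the way the line was made account for that? SV40 large T antigen can antagonize cGAS-STING signalling, and immortalized lines often have reduced expression of this pathway. Phagocytosis and microglial markers do not depend on DNA sensing, so they offer no reassurance. Although all three groups share the same cells, such a defect would not cancel out, because it would remove the very difference being sought. The array and reporter cells would both miss a response that never began, however many times the experiment was repeated.

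To check, transfect a known double-stranded DNA stimulus and, separately, apply a STING agonist. Measure phosphorylated IRF3 and IFNB1 transcripts after a few hours, and CXCL10 at 24 hours. Include LPS or poly(I:C) to confirm that the cells can produce detectable cytokines. A response to these controls but not to DNA would identify a sensing defect, while a strong DNA response would make the negative plasmid result more credible.

Then repeat the three-group comparison in primary or iPSC-derived microglia, where both plasmids may well provoke a response. For now, the supported conclusion is only that Cas9 plasmid caused no detectable extra cytokine release in this particular line.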